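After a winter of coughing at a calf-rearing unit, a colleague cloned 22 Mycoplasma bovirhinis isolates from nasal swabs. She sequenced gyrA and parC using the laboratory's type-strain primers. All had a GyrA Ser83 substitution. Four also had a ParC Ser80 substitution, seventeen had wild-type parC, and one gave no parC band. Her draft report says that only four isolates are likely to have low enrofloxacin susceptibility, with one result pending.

Four is only a minimum. Any of the seventeen could have a Ser80 substitution in parC′, a divergent homolog that often accompanies parC and is missed by her primers. The isolate without a band may carry parC′ alone.

Before reporting, she should locate the homolog in field genomes with a ParC tblastn search under genetic code 4. She should then design specific pairs giving 450–550 bp products across codons 67–87 (Escherichia coli numbering), anchoring their 3′ ends where the homologs differ. After verifying the products from an isolate with both genes, she should amplify and sequence gyrA, parC and parC′ separately for all 22.

Since all have the GyrA change, a Ser80 substitution in either homolog predicts low susceptibility. Higher susceptibility requires every ParC homolog present to be wild type. Failure of both reactions is invalid, and other patterns need minimum inhibitory concentrations measured.

The parC′ link is an association from one country, so she should also measure some parC′-only mutants and predicted susceptible isolates. None of these calls establishes whether treatment will work.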